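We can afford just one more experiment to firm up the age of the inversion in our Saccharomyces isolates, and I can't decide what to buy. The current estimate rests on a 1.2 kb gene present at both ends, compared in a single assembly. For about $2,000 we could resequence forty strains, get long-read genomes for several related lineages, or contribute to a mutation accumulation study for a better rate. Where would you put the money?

I'd buy the long-read genomes. Your biggest uncertainty is whether the two gene copies date the inversion at all. If the duplication came first, your estimate could be too old, and if gene conversion has homogenised the copies, it could be too young. Related lineages let you test both and bracket the origin on a tree.

First check public assemblies, including the ScRAP panel if this is S. cerevisiae, so you only pay for gaps. Then choose roughly eight to twelve strains, including divergent carriers, their closest noncarriers and an outgroup. Barcode them on one Nanopore flow cell, aiming for about 50-fold coverage and a read N50 above 15 kb. Haploid or homozygous strains simplify assembly.

One copy in noncarriers and two in carriers won't settle it, because the gene could have duplicated in tandem after they split, with the inversion later breaking between the copies. Look for adjacent copies in close noncarriers, and build a gene tree. Two complete genes hint that duplication came first, while shared intergenic sequence and truncated genes favour a simultaneous origin. Without that support, use the bracket and treat your estimate as an approximate maximum, barring gene conversion. Either way, get a second estimate from divergence between arrangements in single-copy sequence just inside the breakpoints, which gives you many more sites than 1.2 kb.

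Resequencing forty strains is the better buy if existing assemblies already settle that history, since diversity among carriers gives an approximate minimum age. I'd skip mutation accumulation, because good yeast rates are published and generations per year in the wild is far less certain. Report the age in generations as well as years.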